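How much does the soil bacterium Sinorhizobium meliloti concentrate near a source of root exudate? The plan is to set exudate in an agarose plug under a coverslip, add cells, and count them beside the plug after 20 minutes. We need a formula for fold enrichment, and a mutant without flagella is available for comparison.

Model the edge count as loading density × access × attraction. At equal loading, test/control gives attraction only if the control is unattracted and has equal access. Non-swimming ∆fliC E. coli fail that requirement: in shallow chambers, the zone beside an agarose plug lacks them at 20 minutes, without any repulsion. The denominator approaches zero, inflating enrichment.

This is unproven for Sinorhizobium, so inspect mutant and parent at separate buffer plugs, through the full depth, at 0 and 20 minutes. Start with swimming wild type on both sides of the fraction: enrichment = count at exudate plug / count at buffer plug.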